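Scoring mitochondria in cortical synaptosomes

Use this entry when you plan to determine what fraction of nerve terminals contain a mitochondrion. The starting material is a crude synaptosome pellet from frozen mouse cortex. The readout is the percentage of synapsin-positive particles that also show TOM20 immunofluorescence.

1. Avoid extra spins and idle time. Both promote aggregation before any fixative is added, and a stuck neighbor can supply the TOM20 signal.
2. Dye two control portions different colors and pool them before processing. Plating more thinly or comparing against unfixed material cannot exclude existing aggregates.
3. Take up the pellet in ice-cold PBS and disperse it with one pass through a 27-gauge needle.
4. Fix for 10 minutes with 2–2.5 mM ethylene glycol bis(succinimidyl succinate) (EGS) in PBS. Exclude Tris, which consumes it. Formaldehyde creates clumps even in a quick, chilled, quenched fixation, while EGS adds none visibly, though the difference lacks numbers.
5. Stop the reaction with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
6. Apply for one hour to glass pretreated with 1% (v/v) 3-aminopropyltriethoxysilane (20 minutes, 60°C, rinsed and dried). Its positive charge attracts synaptosomes. Only informal experience supports retention, so photograph fields before and after washing.
7. Count two-color control particles. If they appear, shorten handling and repeat the check. Otherwise, score TOM20.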